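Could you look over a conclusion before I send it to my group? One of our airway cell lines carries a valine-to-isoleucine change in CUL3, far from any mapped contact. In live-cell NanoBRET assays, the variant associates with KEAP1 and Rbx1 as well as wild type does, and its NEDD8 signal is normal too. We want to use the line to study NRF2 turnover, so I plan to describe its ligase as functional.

The usual practice is to clear a variant once it assembles, but those signals never report substrate capture. Even a mild, remote substitution can impair degradation, apparently by loosening the adaptor's hold on substrate. Evidence for this is sparse, so test your own line.

Measure KEAP1–NRF2 BRET with empty vector, wild-type CUL3 and variant at matched expression, briefly inhibiting the proteasome to equalize NRF2. Then, without inhibitor, deplete CUL3 and KEAP1 separately in your line and several wild-type lines. If effective depletion raises NRF2 everywhere except yours, its pathway is probably already inactive.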